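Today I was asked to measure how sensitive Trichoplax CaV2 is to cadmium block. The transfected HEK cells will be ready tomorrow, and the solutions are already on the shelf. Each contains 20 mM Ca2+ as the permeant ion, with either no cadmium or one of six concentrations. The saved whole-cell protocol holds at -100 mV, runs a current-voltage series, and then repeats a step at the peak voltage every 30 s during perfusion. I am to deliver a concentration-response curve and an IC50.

I will be reading any loss of current as block, so I need to consider whether pulsing alone could cause a loss. With this channel it can when Ba2+ carries the current. Responses then get progressively smaller even with minute-long rests, and the remedy is a 50 ms excursion to -200 mV right before each test. All my bottles use Ca2+, however, and its current holds steady at 30 s intervals. The excursion would add seal stress for no benefit, so I'll keep the saved protocol.

First, I'll break in, compensate series resistance and allow the cell to settle at -100 mV.

Second, I'll run ordinary steps from -50 to +80 mV, starting with a 200 ms duration. I expect the largest current somewhere around +20 mV in this bath, and I'll use the observed peak voltage for the rest of the recording.

Third, I'll collect several baseline responses, as I would for any blocker. The 30 s gap stays, because this channel is slow to recover from normal inactivation.

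Fourth, I'll apply cadmium from the lowest concentration to the highest, waiting for a plateau each time and averaging the last few leak-subtracted peaks.

Fifth, I'll wash with control solution and look for recovery. Cells whose leak or access resistance has changed substantially will be excluded under our usual criteria. If a baseline drifts, I'll look at cell health, the seal and the perfusion.

Finally, I'll divide each plateau by its baseline and fit I/Icontrol = 1/(1 + (C/IC50)^n), where C is the cadmium concentration and n is the Hill coefficient. I'll fit cells individually and summarize their IC50 values. The report should state the test voltage and the 20 mM Ca2+, since the apparent potency of a pore blocker depends on those conditions.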